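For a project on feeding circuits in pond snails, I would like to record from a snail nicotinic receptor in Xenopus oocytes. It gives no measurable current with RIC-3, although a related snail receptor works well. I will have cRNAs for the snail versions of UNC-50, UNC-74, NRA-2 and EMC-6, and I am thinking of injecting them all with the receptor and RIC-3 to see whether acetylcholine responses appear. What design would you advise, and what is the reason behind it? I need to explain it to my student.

Add each of the four candidates to receptor plus RIC-3 individually, and run your complete mixture beside them.

The reason is that a mixture can fail while containing a helper that works. The nematode receptor Brugia malayi ACR-16 is silent with RIC-3, responds weakly when NRA-2 or EMC-6 is added, and responds less or not at all to pools containing them. Conversely, the nematode levamisole receptor needs UNC-50, UNC-74 and RIC-3 together, so your mixture deserves its place.

Your student can take those effects as known, but the cause of the loss in pools is unknown. An incomplete set of helpers might disturb their normal function, or the extra cRNA might compete for translation. Nor is it established that the loss occurs with other silent receptors or a species' own helpers. Individual additions make sense under either explanation, and the comparison will check your snail receptor directly.

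1. From one oocyte batch, prepare the receptor with RIC-3 only, the four individual additions, and the full mixture. Hold the amount of each cRNA constant, and include your working snail receptor as a control.
2. Record all groups on day two with the same acetylcholine application. Compare again on day three, when weak currents may be larger, but don't rely on time to rescue silence.
3. Confirm the best group in another batch. Bring the groups to equal total RNA with an unrelated cRNA. A mixture that still does worse points toward interference rather than load.
4. If only the control responds, draw no conclusion about pooling, and try pairs first.
5. If responses stay tiny or absent, try swapping in the working relative's intracellular loop and rescreen. This helps the Brugia receptor but may not help yours. Regard chimera pharmacology as approximate, and check for shifts by comparing the reciprocal chimera with the working parent.

Go forward with the best single addition unless a combination gives at least as much current.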